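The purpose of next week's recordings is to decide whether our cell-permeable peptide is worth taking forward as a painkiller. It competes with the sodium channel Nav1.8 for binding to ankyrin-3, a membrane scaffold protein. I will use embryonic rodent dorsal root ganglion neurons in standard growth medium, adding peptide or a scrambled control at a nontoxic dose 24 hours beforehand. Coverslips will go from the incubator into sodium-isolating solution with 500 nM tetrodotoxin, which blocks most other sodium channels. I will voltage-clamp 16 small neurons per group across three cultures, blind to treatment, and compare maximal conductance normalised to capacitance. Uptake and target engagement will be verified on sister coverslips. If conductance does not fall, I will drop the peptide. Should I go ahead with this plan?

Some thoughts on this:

What would unchanged conductance actually tell me about this peptide? Verified uptake and target engagement would exclude failed delivery, while the scrambled control and blinding cover most handling effects. The remaining question is whether the recording could miss a useful action.

Might the effect wash away in the recording solution? If a day of treatment has reduced the number of surface channels, replenishing them requires trafficking, which should be slow relative to a prompt recording. That seems a minor concern. Could another current mask the change? Nav1.9 also resists tetrodotoxin, but its persistent current activates at more negative voltages and is distinguishable from Nav1.8. Is the sample too small? Sixteen cells per group can detect a difference of roughly one standard deviation, which is reasonable for a screen seeking a strong effect.

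How do these neurons compare with the ones a painkiller must act on? They are embryonic cells resting in growth medium, whereas neurons in inflamed tissue encounter mediators such as prostaglandin E2, which increase Nav1.8 current through phosphorylation and greater surface delivery. The peptide competes for a scaffold and is not designed to block the pore, so its effect depends on how much current needs that scaffold at the time. Resting current might need it very little, while the extra channels recruited during sensitisation might need it to stay at the membrane. In that case, the peptide could engage its target, leave baseline conductance intact and still prevent the increase that drives pain. That would be an attractive drug profile, yet the proposed rule would discard it.

I would run the recordings with an added sensitised condition, comparing peptide and scrambled control both with and without prostaglandin E2, and confirming that it raises conductance in the scrambled group. Drop the peptide only if it neither lowers baseline conductance nor blunts that rise. An effect confined to sensitised neurons is far from certain, but I think it plausible enough that resting cells alone should not end the project.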